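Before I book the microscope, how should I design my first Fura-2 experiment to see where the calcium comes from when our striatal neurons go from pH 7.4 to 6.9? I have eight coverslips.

Start by asking whether the calcium comes from outside, using each coverslip as its own control. My bet is that acid-sensing ion channels (ASICs) depolarise the cells and open voltage-gated calcium channels.

Load with 2 µM Fura-2 AM for 30 minutes at room temperature, then wash for 20. Use HEPES saline, adjusted at recording temperature, with 0.5 µM TTX, 50 µM D-APV and 10 µM NBQX to remove network activity. Don't substitute DL-APV, whose L-isomer can boost ASIC1a at this pH.

Give three 20-second acid pulses five minutes apart (control, treatment, washout), collecting 340/380 ratios at 1 to 2 Hz. Allocate the coverslips in this order:

1. Use one without treatment to measure rundown. If nothing responds, try pH 6.0 as a positive control.
2. Use two in calcium-free saline with 0.5 mM EGTA, started 30 seconds beforehand to spare stores. Losing the response indicates influx.
3. Use two with 100 µM amiloride to test ASICs, checking background because it fluoresces under UV.
4. Use two with 10 µM nimodipine to test L-type channels. Avoid cadmium, which binds Fura-2.
5. Keep one spare, or deplete stores with 1 µM thapsigargin if the response survives calcium removal.

Finish each with 50 mM KCl to identify healthy neurons. Before your session, check with dye that solution exchange takes under a second, since slow acidification desensitises ASICs and can hide the response.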